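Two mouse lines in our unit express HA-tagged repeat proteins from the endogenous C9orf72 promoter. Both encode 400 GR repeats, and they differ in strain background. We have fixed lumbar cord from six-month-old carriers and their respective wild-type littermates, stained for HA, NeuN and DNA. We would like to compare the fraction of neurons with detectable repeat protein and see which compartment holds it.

The HA intensity of a neuron is the sum of tissue background and antibody bound to accessible tag. Subtracting background therefore locates the protein, provided that the protein can be stained.

That condition can fail for long polyPR from an endogenous promoter, where tag and repeat antibodies may both miss it and expression must be established from RNA and denatured lysate. Both lines here encode polyGR, which stains clearly through its tag in this kind of model. Ordinary image analysis applies.

Background may differ between strains, so estimate it from each line's own littermates, using identical imaging settings. Outline neurons with NeuN and nuclei with the DNA stain, blind to genotype. Fix a threshold rule in advance, such as the 99th percentile of wild-type neuronal intensity. The positive fraction is then the number of neurons above threshold divided by the number examined.

Within positive neurons, subtract the corresponding wild-type mean from nuclear and cytoplasmic intensities and compare the two, expecting mainly cytoplasmic signal. Finally, average within each animal and compare strains with animals as replicates.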